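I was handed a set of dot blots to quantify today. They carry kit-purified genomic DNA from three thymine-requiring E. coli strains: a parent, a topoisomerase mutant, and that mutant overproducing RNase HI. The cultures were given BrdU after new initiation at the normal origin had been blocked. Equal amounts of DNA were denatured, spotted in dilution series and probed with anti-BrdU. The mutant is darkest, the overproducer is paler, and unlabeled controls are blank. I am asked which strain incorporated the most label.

This pattern would worry me on an S9.6 blot, where leftover double-stranded RNA binds the antibody and can even follow RNase HI rescue. There I would digest everything with RNase III and score only what RNase H then removed.

But these membranes were probed for BrdU. That antibody does not recognize RNA duplexes, and the unlabeled controls are clean, so extra digests would serve no purpose. I will subtract local background, choose dilutions in the linear range, and express each strain relative to the parent. The mutant's darker spots can be read as greater incorporation.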